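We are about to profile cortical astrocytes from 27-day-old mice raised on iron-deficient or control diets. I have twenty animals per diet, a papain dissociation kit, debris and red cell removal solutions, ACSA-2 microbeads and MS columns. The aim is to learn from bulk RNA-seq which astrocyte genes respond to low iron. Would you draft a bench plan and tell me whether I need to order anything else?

Order anti-O4 microbeads, along with ACSA-2 and O4 staining antibodies and a viability dye. At this age, ACSA-2 selection alone can leave roughly one oligodendrocyte-lineage cell for every two astrocytes. Since iron deficiency can impair myelination, unequal contamination could pass for an astrocyte response. Pulling out O4-positive cells beforehand should move purity from around 60% to the mid-eighties. Myelin removal beads may miss cells with little myelin, so do not assume they will substitute.

**Before the experiment,** sort a spare cortical suspension both with and without the O4 step and compare purity and yield. My estimates are not well replicated. If recovery allows, make four pools of five mice per diet.

**On the day,** keep PBS with 0.5% BSA cold. Every incubation is at 2–8°C, and every spin is 300 × g for 10 minutes. These are usual volumes for ten million cells or fewer, but read your inserts.

1. Dissociate, remove debris and red cells, and apply Fc block for 10 minutes.
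2. Add anti-O4 beads as the insert directs and leave for 15 minutes. Wash, spin and take up in 500 µL.
3. Run through a rinsed MS column on the magnet and rinse with 3 × 500 µL. **Your sample is the unbound fraction, including the rinses.** No ACSA-2 beads should touch it until this is done.
4. Spin it down and add 10 µL ACSA-2 beads in a final 100 µL. After 15 minutes, wash, spin and take up in 500 µL.
5. Capture on a fresh column, rinse as above, and release off the magnet with 1 mL. Do this again on a further column.
6. Hold back cells for staining, then pellet and lyse the remainder.

**Afterwards,** compare the O4-positive share of live single cells between diets. If it runs far beyond 5–10%, adjust the bead dose or deplete twice. Regard myelin or microglial hits as unassigned until in situ hybridization shows them inside astrocytes.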